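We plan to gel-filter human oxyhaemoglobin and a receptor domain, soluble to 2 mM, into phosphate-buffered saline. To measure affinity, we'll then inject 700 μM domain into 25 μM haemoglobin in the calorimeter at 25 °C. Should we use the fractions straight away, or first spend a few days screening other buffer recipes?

People usually fear running out of soluble partner before saturation in this direction, but yours has solubility to spare. I did pause over a reactive protein in unsupplemented buffer, since samples can change between purification and use. A separated protein dimer, for instance, can slip back into a mixture during refrigeration and stop yielding crystals.

For oxyhaemoglobin, the recognised trouble comes from standing overnight at millimolar concentration without reductant, which can eliminate the binding signal, probably through oxidation. Yours will be some forty times more dilute and fresh from the column, conditions in which plain buffer works. Use the fractions straight away, subtract the normal domain-into-buffer blank, and fit the curve as usual.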